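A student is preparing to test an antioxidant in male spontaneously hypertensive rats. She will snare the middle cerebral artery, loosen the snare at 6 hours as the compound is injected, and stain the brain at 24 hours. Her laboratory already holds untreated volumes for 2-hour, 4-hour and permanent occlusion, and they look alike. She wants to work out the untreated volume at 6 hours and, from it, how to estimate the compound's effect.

Each measured infarct arises from injury during occlusion together with whatever follows the return of blood. For release at time t, write

V(t) = P − S(t) + H(t),

where P is the permanent volume, S is the volume saved by reflow, and H is the measured injury it adds.

Finding V ≈ P at 2 and 4 hours means only that S − H is near zero then. Carrying that plateau forward assumes H never grows. In this model, however, expect V(6) ≈ 1.5P. Leakage through a damaged blood-brain barrier is a possible but unproven cause.

Now let the compound save a volume D, so treated rats have T = V(6) − D. Comparison with permanent occlusion gives

P − T ≈ D − 0.5P.

A compound removing a third of the infarct would therefore appear useless. Instead, measure V(6) in vehicle rats released at 6 hours and calculate D = V(6) − T.

The factor 1.5 rests on thin evidence, may include edema, and is not found by every laboratory. Check it by running a concurrent permanent group and calculating V(6)/P.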